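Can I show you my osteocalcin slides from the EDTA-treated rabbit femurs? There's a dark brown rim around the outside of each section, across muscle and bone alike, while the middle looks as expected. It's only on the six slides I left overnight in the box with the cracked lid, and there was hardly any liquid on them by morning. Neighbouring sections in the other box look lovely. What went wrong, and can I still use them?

That sounds like drying artefact. The cracked lid let the liquid evaporate, so antibody concentrated and stuck to the edges, which dry first. A rim crossing both muscle and bone isn't osteocalcin, and the good neighbouring sections clear your EDTA treatment and reagents.

The centres may do for a qualitative look if they match the good slides and the muscle there is clean. I wouldn't use these six for quantification or for anything periosteal, because drying can affect staining beyond the visible rim. DAB won't wash out, so stain spare sections or recut.

For the repeat:

- Use an intact, sealed box lined with wet paper, and keep it level at 4°C overnight.
- Draw a hydrophobic barrier a few millimetres clear of the tissue and cover generously, usually with 200 to 400 µL for a large femur section.
- Lay a piece of Parafilm over the drop if coverage is difficult.
- Drain and refill one slide at a time, so that none dries between steps.
- Keep the dilution and DAB time unchanged, and include a section from a good block and a control without primary.

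If a rim appears on sections that stayed wet, check for lifting edges, which trap reagent. If the six are irreplaceable, exclude the rim with a generous, consistent margin and record that you did so.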